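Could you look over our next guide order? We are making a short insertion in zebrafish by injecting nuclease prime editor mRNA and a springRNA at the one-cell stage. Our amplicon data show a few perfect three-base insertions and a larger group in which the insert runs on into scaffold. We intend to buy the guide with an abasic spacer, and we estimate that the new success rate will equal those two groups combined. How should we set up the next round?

Spend the order on a pegRNA with a short homology arm, which typically gives several times as many perfect insertions in embryos. The arm probably pairs across the break and sets the junction that your springRNA leaves to error-prone end joining.

Drop the combined estimate as well. Although the spacer helps in cultured human cells, in zebrafish it removes scaffold products without detectably replacing them with perfect ones. Forecast your present rate for that guide.

1. Follow the scaffold with the reverse complements of three segments, in order: about 13 bases downstream of the cut, your insert, and 10–13 bases upstream. Read both flanks from the PAM-containing strand.
2. Have the guide synthesized with protected ends, keep your editor mRNA, and incubate the embryos at 32°C.
3. Sequence about ten embryos separately for each guide, including your current one.
4. Pick the highest ratio of perfect reads to total reads. Dividing by edited reads would reward a guide simply for making fewer errors.

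Few loci have been examined, so let this pilot confirm the choice.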